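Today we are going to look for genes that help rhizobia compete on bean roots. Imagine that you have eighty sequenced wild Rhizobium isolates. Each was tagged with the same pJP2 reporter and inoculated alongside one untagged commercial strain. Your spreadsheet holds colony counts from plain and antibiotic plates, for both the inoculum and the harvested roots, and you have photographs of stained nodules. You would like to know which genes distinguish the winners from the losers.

Before you touch the genomes, ask what makes an isolate a loser in that spreadsheet. It may have been outgrown, or it may have thrived and dropped its plasmid. Yes, pJP2 has the RK2 par genes, but some wild isolates shed it readily. Think of one in four as a loose guide, since the evidence is limited. Your search could end up finding genes for plasmid maintenance.

Call the fraction that keeps the plasmid r. Start two equal competitors level, and let r fall to one half. A quarter of the colonies are now resistant, and subtraction awards three quarters to the rival. That ratio, r/(2−r), is a threefold defeat that never happened, and replication will simply reproduce it.

So first, grow every tagged isolate by itself, without antibiotic, for about 20 generations. Spread it on plain agar, transfer at least 100 colonies to antibiotic agar, and score the proportion growing. Second, make that measurement on beans given the isolate alone, at the same harvest age, because flasks need not predict roots. Most isolates will probably be near 100%, and those need no adjustment.

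Third, wherever you find loss, take sensitive colonies from the mixed inoculation and identify them by strain-specific PCR or fingerprinting. Sensitivity alone cannot tell you who they are.

Fourth, if you cannot type them, estimate the isolate's count as resistant colonies divided by its on-plant r, before subtracting anything. With corrected starting and final shares p₀ and p, your index is [p/(1−p)]/[p₀/(1−p₀)]. Rerun the worst cases with a chromosomal tag checked against the parent.

Fifth, look at your nodules. High occupancy beside low root counts hints at loss, though the two traits can really differ. You may claim unstained nodules for your isolate only when the rival has its own stable stain and no other rhizobia are present, so here you cannot.

Now take the corrected indices to the genomes.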